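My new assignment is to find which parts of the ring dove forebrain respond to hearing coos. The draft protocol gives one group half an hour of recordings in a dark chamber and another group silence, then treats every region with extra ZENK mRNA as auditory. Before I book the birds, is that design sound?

It has a gap. Movement induces ZENK in doves, so if coos make them more active, I could mistake movement areas for auditory ones. Playback can make songbirds hop in darkness. For my doves that is a risk, which I can check by filming about eight through matched periods of coos and silence.

I'll put infrared cameras on both experimental groups too, and score activity by a single standard before opening the slide boxes. If coos change movement, I'll analyze movers separately and draw the map from awake, still listeners against still controls.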